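It would be easy to read four fitted attractors as proof that memory pulls dots toward four places in a picture. Yet the analyst chose four, and the fitted positions shift to cover whatever regions really exist. I take from this that a structure decided beforehand can distort the estimates while still matching the data.

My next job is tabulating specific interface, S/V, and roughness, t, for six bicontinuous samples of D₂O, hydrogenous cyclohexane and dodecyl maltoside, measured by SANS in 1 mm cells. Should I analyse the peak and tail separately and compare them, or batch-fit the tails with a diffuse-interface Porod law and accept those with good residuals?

I too would be presetting a count, namely two scattering levels, oil and water. Hydrated maltose heads probably make a third, whose extra high-q signal drives t down and S/V up. Good residuals could leave me claiming sharp, abundant interface.

So I'll compare, although that only exposes the bias. Teubner–Strey fits will give period d and correlation length ξ. After subtracting an independently constrained background, I'll look for a plateau in q⁴exp(q²t²)I. Then I'll calculate (d/2)(S/V)/[φ(1−φ)], with φ the oil share of oil plus water, treating values above 6–7 as probable inflation. Samples with plateaus get S/V and t labelled apparent, and the others get only d and ξ.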